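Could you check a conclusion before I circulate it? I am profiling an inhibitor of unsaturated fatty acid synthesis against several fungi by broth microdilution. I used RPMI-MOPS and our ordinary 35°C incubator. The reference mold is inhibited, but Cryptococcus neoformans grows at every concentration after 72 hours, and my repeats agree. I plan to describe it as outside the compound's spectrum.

Your ordinary incubator holds room air, whereas tissue contains about 5% CO2. That gas alters cryptococcal membranes and can reveal activity that repeats in air will keep missing. It may not do so for your compound, so test it.

Seed two dilution plates from one suspension. Incubate one in air and one in 5% CO2, both at 35°C for 72 hours. After confirming control growth and pH, report both minimum inhibitory concentrations. Keep Cryptococcus if potency in CO2 approaches that against your mold, and set it aside if neither atmosphere shows activity.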